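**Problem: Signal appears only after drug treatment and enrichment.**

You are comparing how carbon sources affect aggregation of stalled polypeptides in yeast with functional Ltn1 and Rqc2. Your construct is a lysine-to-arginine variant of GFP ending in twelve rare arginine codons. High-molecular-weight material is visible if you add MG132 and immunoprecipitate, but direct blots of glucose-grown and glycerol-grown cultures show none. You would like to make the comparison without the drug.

Replace the GFP carrier with one that stays abundant without lysines, namely the Protein A ZZ domain. Lysine removal protects stalled chains from Ltn1 and favours Rqc2's alanine-threonine (CAT) tails, but that alone does not ensure detectable aggregates. Lysine-free GFP accumulates poorly, possibly because it misfolds and is degraded. Relying on MG132 to compensate disturbs the proteostasis you want to study.

1. Design HA-tagged ZZ with arginine in place of every lysine. Use yeast-preferred codons to avoid extra stalls, and leave no lysines in the tag or junctions.
2. Add a self-cleaving hammerhead ribozyme and then in-frame GFP, without an intervening stop. Ribosomes stall at the cleaved end, where there is no poly(A) to encode lysines.
3. Prepare four constructs, covering ZZ with and without lysines, each with and without a stop before the ribozyme.
4. Blot the two stop controls first. Their bands should be similar, and a much weaker lysine-free band means that the carrier is suspect.
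5. Clear lysates at about 1,000 g for five minutes. Aggregates are lost to the pellet at 16,000 g.
6. Boil in SDS, transfer the entire gel with its stack, and probe for HA.
7. In the lysine-free stalling lane, expect little sharp monomer, a CAT-tailed smear just above its position and a far slower aggregate smear. Score the smears separately. The lysine-containing stalled chain should be mostly degraded, and a discrete full-length fusion from uncleaved mRNA is not an aggregate.
8. Verify that deleting RQC2 removes both smears.
9. Establish that drug-free glucose cultures show aggregates, and then compare carbon sources.

If you still see only tails, inhibition plus immunoprecipitation remains a fallback. The evidence for this reporter is qualitative, and it differs from yours in both carrier and stall trigger. Keep ZZ and the ribozyme together, and test any modification alongside the unmodified design.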